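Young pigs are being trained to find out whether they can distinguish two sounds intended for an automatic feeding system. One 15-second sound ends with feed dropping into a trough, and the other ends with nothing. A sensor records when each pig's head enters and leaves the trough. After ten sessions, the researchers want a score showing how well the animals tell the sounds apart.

Suppose each trial evokes some expectation of feed, a. One pig expresses it by lingering, another by checking repeatedly, and another by arriving early. Trough time alone therefore misses some learners.

Record three quantities per trial: entries, percentage of time inside, and 15 seconds minus first-entry latency. Inactive trials score zero, and pigs already inside need a fixed latency rule. Remove the units with z = (value − mean)/SD, pooling both sounds and all sessions within each pig so that learned differences survive.

Each measure is now approximately z = w × a + noise, with weights w peculiar to that pig. If expectation drives most shared variation, the direction of greatest variance approximates those weights. That direction is the first principal component, so fit it separately for every pig, without sound labels:

PC1 = w₁z(entries) + w₂z(time) + w₃z(reversed latency).

Orient it toward approach, average by pig, sound and session, and test the sound effect, reporting all three raw measures alongside. Support comes from one laboratory's rodents, so check that each pig's score follows its clearest raw measure.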